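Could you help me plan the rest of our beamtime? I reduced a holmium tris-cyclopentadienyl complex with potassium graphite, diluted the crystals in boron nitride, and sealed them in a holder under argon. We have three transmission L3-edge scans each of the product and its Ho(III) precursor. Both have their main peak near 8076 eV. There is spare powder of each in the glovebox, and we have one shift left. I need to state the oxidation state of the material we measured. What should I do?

Nearly matching spectra arise here because the added electron enters a diffuse 5d orbital, which barely perturbs the 2p core. The main peak, or white line, falls by only about 0.5 eV, compared with 7–8 eV for an added 4f electron. Intact Ho(II) therefore looks oxidized. The better evidence is a faint rising-edge shoulder that the precursor has and the reduced complex lacks.

1. Prepare a 1:1 mixture of your powders. Measure it, the product and the precursor with identical settings and a simultaneous calibration foil. Use an unfocused beam, vacuum and 100 K or below, since a focused beam at room temperature can oxidize the product within seconds.
2. Normalize the spectra and compute the second derivative, d²μ/dE², with one grid and one smoothing setting. Use the lightest smoothing that makes the precursor's shoulder reproducible between scans.
3. Find the precursor's extra minimum 2–3 eV below its white-line maximum, separate from the white line's own minimum. Expect it near 8073 eV, but trust your own reference.
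4. Inspect that energy in all three traces, as this is the deciding comparison. If the product lacks the minimum while the precursor and mixture show it at comparable noise, call it predominantly divalent. A weakened minimum indicates Ho(III) contamination. Compare early and late scans for ingrowth.
5. Check that the product's peak, where dμ/dE = 0, lies slightly below the precursor's. Expose the sample to air and rescan. The peak should move to the trivalent position. Look for the shoulder too, although decomposition products may lack it.

The test has no established detection limit, so measure a mixture series before quoting purity. UV-vis before and after measurement, on material never exposed to air, offers only semiquantitative support because recovery is incomplete, boron nitride scatters light and insoluble products go unseen.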